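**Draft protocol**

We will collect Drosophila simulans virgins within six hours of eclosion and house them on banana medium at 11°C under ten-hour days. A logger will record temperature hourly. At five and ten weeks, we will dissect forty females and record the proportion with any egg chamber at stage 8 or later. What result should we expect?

**Comments**

Both readings come well into an unchanging treatment. A stimulus often loses influence with exposure, even when it is demonstrably still there. In psychology, repeated mood clips go on altering reported mood while their effect on people's choices dwindles, and the reason is unknown.

Your logger, like those mood reports, can confirm the treatment without confirming its effect on the outcome. I suspect that week ten will show more yolk than week five, and that both may miss the strongest arrest. You could then wrongly describe the species as barely dormant.

In newly eclosed D. melanogaster under these conditions, roughly half have yolk at one to two weeks, it is rarest near three, and about half have it again by six to nine without rewarming. Deep arrest there is a passing, strain-dependent phase. Whether D. simulans follows that curve needs testing.

1. Sample at weeks 0, 1, 2, 3, 4, 6 and 9, retaining week ten if useful.
2. Use four independent vials of ten per strain each time.
3. Look for a dip followed by a rise, which would indicate temporary arrest, and time later experiments to each strain's minimum.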